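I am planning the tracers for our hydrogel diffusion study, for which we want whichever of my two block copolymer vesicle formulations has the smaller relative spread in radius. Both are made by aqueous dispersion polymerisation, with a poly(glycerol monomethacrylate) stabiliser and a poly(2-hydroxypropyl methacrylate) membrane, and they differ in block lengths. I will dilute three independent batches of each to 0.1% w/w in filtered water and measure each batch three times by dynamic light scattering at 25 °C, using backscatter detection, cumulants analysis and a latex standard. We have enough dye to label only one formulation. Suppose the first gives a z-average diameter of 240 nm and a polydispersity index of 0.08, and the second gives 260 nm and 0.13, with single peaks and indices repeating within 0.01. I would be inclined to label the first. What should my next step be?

Taken literally, your indices correspond to relative spreads of about 28% and 36%, since the spread goes as the square root of the index. Agreement within 0.01 across independent batches makes chance an unlikely explanation for that gap. Stray dust would be more erratic, and dilution with backscatter detection keeps multiple scattering small. But the index describes a spread of diffusion rates, weighted by how much light each particle sends to the detector. Does that weighting treat your two formulations alike?

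For hollow particles of this size, it may not. Light scattered from different parts of a thin shell interferes, and it nearly cancels when the radius multiplied by the scattering vector equals pi. Assuming the usual 633 nm laser and 173° detector, the scattering vector in water is about 0.026 per nanometre. That puts the cancellation at a diameter near 240 nm, measured at the middle of the membrane. Vesicles well within both your distributions could therefore be almost invisible, while their smaller and larger neighbours supply the signal.

A population centred on that minimum has its middle suppressed and can look broader than it is. One lying to the side loses a flank and can look narrower. Your different block lengths probably change the membrane thickness too, shifting the outer diameter at which this happens. The second formulation could thus be the more uniform and still give the higher index in every batch. Single peaks would not exclude this, because the method resolves sizes poorly, and a narrow latex standard would pass regardless.

The first may still be the better tracer, but I would not stake your only dye on these numbers. Your next step should be small-angle X-ray scattering on the existing batches, fitted with a vesicle model that separates the spread in radius from membrane thickness. Make sure the instrument reaches low enough angles to capture the whole vesicle, around 0.01 per nanometre. Then label whichever formulation has the smaller fitted standard deviation relative to its mean radius.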